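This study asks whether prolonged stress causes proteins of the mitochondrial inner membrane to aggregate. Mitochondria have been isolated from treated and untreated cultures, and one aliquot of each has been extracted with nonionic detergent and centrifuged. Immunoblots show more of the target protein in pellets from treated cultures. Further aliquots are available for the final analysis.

We will halve new extracts and sonicate one half on ice, in detergent, before spinning both identically. Detergent alone can leave readily dispersed membrane protein in the pellet, overstating aggregation. For each half, we will compute pellet/(pellet + supernatant). Power must leave a known aggregate insoluble while soluble matrix and unaffected membrane controls are extracted. Only a treatment-related excess that persists after sonication will count as support for aggregation. Any excess that disperses will be reported as detergent-insoluble but sonication-sensitive, with no claim about its folding.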